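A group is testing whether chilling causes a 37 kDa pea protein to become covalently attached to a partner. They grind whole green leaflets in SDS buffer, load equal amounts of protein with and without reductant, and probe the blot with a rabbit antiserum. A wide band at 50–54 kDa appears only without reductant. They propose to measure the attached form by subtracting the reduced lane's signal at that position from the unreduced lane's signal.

That wide band lies where the Rubisco large subunit, the dominant leaf protein, runs. Signal there is the sum of any complex and nonspecific Rubisco signal. If reduction destroys the complex, then:

Unreduced − reduced = complex + (unreduced background − reduced background).

Subtraction therefore works only if the backgrounds are equal. Limited evidence indicates that Rubisco background can rise without reductant, giving a positive difference with no complex present. Background must consequently be assessed without reductant. Overlay a total protein stain, then probe unreduced extract that lacks the target or has been depleted of Rubisco. Until then, assign the band provisionally to Rubisco.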